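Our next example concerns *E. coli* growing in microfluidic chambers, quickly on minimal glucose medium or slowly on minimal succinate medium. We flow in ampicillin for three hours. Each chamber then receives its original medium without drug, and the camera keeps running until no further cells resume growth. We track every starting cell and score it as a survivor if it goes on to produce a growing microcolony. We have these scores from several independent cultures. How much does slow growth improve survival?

Before dividing one fraction by another, ask where the survivors had to recover. Comparisons like this can go wrong when cells treated with a β-lactam in minimal medium are spread on rich agar. Cells with damaged walls may die there, and fast cultures can lose far more of them than slow cultures do. That inflates the apparent protection, and the remedy is a most probable number count in the treatment medium without drug.

But our cells recovered in their own liquid medium. They met neither an agar plate nor a sudden supply of rich nutrients. We also waited for regrowth, so we have not counted cells that merely looked intact and later burst.

So go ahead with the ordinary calculation. For each culture, divide the number of starting cells that produced microcolonies by the number present when the drug arrived. Divide the succinate fraction by the glucose fraction, and use the variation among independent cultures to put a confidence interval on it. That ratio is your estimate of protection under these conditions.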